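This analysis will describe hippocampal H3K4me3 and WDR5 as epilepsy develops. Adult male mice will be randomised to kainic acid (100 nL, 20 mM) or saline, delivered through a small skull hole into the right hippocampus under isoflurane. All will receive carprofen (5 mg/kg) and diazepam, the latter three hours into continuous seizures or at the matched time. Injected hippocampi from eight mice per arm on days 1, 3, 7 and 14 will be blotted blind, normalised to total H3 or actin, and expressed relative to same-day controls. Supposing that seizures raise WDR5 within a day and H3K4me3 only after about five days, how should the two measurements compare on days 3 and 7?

Each value will be a ratio to same-day saline controls, so a value near one means no change. Surgery, isoflurane, carprofen and diazepam are shared by both arms and should not explain a difference between them. Normalising H3K4me3 to total H3 also allows for differences in histone recovery. Day 3 falls after the supposed rise in WDR5 but before the rise in methylation, whereas day 7 falls after both.

On day 3, WDR5 should therefore be raised while H3K4me3 remains near control levels. On day 7, H3K4me3 should also be raised, with WDR5 still high if its increase persists, placing the onset of the methylation change between those two sampling days.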